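A neat spot of tracer in the mouse cerebellar nuclei can conceal a spill. Tracer also reaches nearby parabrachial neurons, probably along a fibre tract, and their connections get added to the cerebellar map. In general, a persistent label shows everywhere it has reached, whichever place you meant it to mark.

**Exercise**

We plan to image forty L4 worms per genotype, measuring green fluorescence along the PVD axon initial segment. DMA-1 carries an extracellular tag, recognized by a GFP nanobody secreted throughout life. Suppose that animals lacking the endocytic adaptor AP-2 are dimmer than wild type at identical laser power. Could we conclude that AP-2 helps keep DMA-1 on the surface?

**Solution**

Location is again being inferred from where a label was applied, after ample time for it to travel. The surface is our injection site, and endosomes are the unintended territory, although here the route is receptor uptake rather than a spill. Counting their light as surface signal inflates the wild-type value, so mutants could look depleted even with extra surface receptor.

The conclusion does not follow. Nanobody records earlier surface visits, and enough probably survives inside to supply most of the light. With surface signal S, internalization rate constant k and internal fluorescence lifetime T, the steady-state total is S(1 + kT). A complete block dims the cell unless S rises at least (1 + kT)-fold. First compare summed punctate and diffuse green in wild type, verifying endosomes with RAB-7. Then measure both pools in the mutant.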